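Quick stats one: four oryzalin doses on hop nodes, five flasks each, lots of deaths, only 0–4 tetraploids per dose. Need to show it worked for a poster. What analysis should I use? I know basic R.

To show that oryzalin worked, you need to compare it with a matched solvent-only control that was also tested for ploidy. Shaking nodes with solvent alone can sometimes give a few tetraploids, and only that control tells you whether your hops do it. With 0 to 4 per dose, yours could be background, and you can't reliably pick a best dose.

1. For each dose and any control, report nodes treated, survivors, plants tested and confirmed tetraploids, with mixoploids listed separately. Count each original node once, even if it gave several shoots.

2. Calculate efficiency as tetraploids per node treated, since dividing by survivors flatters the harsh doses. `binom.test(x, n)$conf.int` gives a 95% interval and works for zeros. It ignores flask differences, so the intervals may be somewhat narrow. Mention it if most tetraploids came from one flask.

3. Model survival, where you probably have enough data to see a dose effect. With one row per flask, use `fit <- glm(cbind(alive, dead) ~ dose, family = quasibinomial, data = d)`, then `drop1(fit, test = "F")`. This treats flasks as the replicates and allows for extra variation between them. Use `factor(dose)` if the response isn't a steady trend.

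4. Compare the control's tetraploid yield with all doses pooled using `fisher.test()`. If you only scored its survival, test those shoots for ploidy first. Expect little power, so a nonsignificant result wouldn't mean the treatment failed.

For the poster, use two panels. Plot survival against dose with a point for each flask, then tetraploid percentage with its interval and the raw count above each dose. If you confirmed ploidy by flow cytometry, add a diploid and a tetraploid histogram to show that the plants really are doubled.

Your conclusion could read: "After oryzalin treatment, we recovered X confirmed tetraploids from N nodes (Y%, 95% CI A to B), against C from M control nodes. Numbers were too low to rank doses." Without a screened control, drop that comparison and say that oryzalin's contribution is unknown.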